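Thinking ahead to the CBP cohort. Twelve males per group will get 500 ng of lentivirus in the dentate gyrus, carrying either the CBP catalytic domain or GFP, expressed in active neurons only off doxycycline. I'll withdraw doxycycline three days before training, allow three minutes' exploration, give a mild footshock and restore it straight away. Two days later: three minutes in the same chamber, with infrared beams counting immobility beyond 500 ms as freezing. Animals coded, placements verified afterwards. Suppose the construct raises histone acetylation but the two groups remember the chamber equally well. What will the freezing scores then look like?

The beams register movement, and any pause longer than 500 ms counts as freezing. A mouse that remembers the shock spends much more time still than it did on first exploring the chamber. Histone acetylation affects this score only if it changes behaviour.

Could the CBP virus simply make mice less mobile and so mimic stronger memory? It would have to add a good deal of complete stillness, about 18 seconds in a three-minute test to shift the score by ten percentage points. Expression is confined to the sparse dentate neurons active while doxycycline is withdrawn, which is an unlikely route to sedation or motor impairment, and doxycycline will have been back for two days by testing. Surgery, viral dose and diet changes are shared with the GFP group. I have no good reason to expect such a shift, and the three minutes before the shock already provide each animal's baseline.

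Both groups should therefore freeze very little before the shock and clearly more on returning to the chamber, with similar means and overlapping individual scores. The absolute level will depend on strain and shock strength, and twelve mice per group will leave some chance difference in either direction. If memory is equal, the CBP mice should freeze about as much as the GFP mice despite their higher acetylation.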